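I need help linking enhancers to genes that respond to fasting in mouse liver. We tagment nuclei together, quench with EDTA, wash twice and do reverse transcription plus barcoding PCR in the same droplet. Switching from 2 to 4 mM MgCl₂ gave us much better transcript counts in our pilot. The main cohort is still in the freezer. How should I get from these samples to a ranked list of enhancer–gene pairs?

Secure the ATAC signal before thawing the cohort. Your magnesium increase has probably reduced the fraction of reads in peaks (FRiP), and that background would weaken enhancer–gene correlations. The suspected culprits are lingering Tn5, reawakened by magnesium, and free adapters that prime amplification.

1. Stay at 4 mM, but make up the master mix so that droplets contain 1 µM decoy duplex and 0.5 µM oligonucleotide complementary to the Tn5 adapter. Your primers must not amplify the decoy, and the oligonucleotide needs a blocked 3′ end.
2. Confirm the benefit in spare liver, because evidence across tissues is limited. From a single isolation, run 2 mM, 4 mM alone, and 4 mM with each additive and with both. After equalizing depth, look for FRiP close to 2 mM with your improved RNA counts and barcoding intact.
3. Process fed and fasted animals with that same chemistry, leaving the pilot out of the analysis.
4. Aggregate similar nuclei, correlate peaks with nearby genes while accounting for depth and animal, and rank pairs against matched background peaks.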